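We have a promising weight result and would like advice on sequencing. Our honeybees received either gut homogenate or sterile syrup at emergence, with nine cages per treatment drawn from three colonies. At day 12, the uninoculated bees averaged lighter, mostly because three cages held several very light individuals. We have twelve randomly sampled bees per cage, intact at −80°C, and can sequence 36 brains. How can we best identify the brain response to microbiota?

Those very light individuals, concentrated in three cages, may be forager-like. Workers of identical age diverge within about eight days of caging, and some cages produce many such bees while others produce none. Because maturation can be associated with an order of magnitude more brain genes than microbiota, a direct comparison might largely describe those cages.

Establish the state of all your bees first. At dissection, record gut weight and have someone unaware of treatment grade the hypopharyngeal glands. Soak each unwashed, gutted abdomen in hexane for ten minutes, reduce the extract to about 100 µL, and measure its hydrocarbons by GC–MS. Include nurses and pollen foragers from the parent colonies. Apply Ward clustering to Euclidean distances between relative abundances, then see whether the light bees with shrunken glands join the foragers.

Next, model state against treatment with a binomial mixed model, nesting cage within colony. If no shift appears, sequence equal state mixtures, or only nurse-like bees if the others are scarce. If inoculation shifts state, draw randomly and present expression with and without a state term. Reanalyze your weights both ways too.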